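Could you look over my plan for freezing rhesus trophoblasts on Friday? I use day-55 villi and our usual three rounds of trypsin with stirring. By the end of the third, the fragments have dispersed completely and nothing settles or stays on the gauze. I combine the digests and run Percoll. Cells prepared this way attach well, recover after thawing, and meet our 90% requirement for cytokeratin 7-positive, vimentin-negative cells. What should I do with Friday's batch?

Go ahead with your three digests. Extra rounds matter when mild trypsin leaves villous tissue behind, because that tissue may still contain most of the good trophoblasts. Your fragments have fully dispersed, so there is no later harvest to miss, and your staining already excludes double-positive cells from the purity count.

Pool the digests, run the gradient, wash the interface cells and freeze them in 10% DMSO. Plate a little on collagen for your usual two-marker check at 24 hours, and thaw one vial to confirm recovery.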